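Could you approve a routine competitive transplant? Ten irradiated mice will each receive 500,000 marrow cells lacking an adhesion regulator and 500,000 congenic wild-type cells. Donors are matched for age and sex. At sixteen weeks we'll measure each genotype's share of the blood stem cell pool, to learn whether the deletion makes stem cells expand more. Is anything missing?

Your readout sets one population against another that depends on the same limited space. Wherever the standard can be altered by the thing tested, its decline reads as the other's increase. Collagen offers an example: glycation can shorten a fibril's initial repeat spacing, so its percentage stretch rises even when the final spacing is ordinary.

Here the competitor marrow supplies the standard. Should mutant cells exclude it from niches, their share would rise even with no increase in their own number, and you would wrongly report extra expansion. Suppression of neighbours is established for one receptor in mouse B cells, so for your stem cells it is only a possibility to check.

Don't assume that the competitor stays constant. Add ten mice receiving wild-type littermate marrow with the same competitor preparation, allotypes, dose and irradiation. Count absolute stem cells of each origin per femur, since shares totalling 100% can't show who moved. Then compare mutant with littermate counts, and competitor counts between groups. Claim greater expansion only if the first comparison supports it.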